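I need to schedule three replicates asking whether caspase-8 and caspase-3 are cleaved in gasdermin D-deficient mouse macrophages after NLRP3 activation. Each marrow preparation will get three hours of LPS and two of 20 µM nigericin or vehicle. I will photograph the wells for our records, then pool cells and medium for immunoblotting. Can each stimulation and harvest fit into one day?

A broad disturbance followed by photographs makes me pause, since a treatment can change an outward sign independently of the process beneath. Nigericin can make these cells look necrotic despite active apoptotic caspases, probably osmotically, though labs differ. If I were classifying by shape, I'd check that, use 5 mM ATP, and time a caspase-3/7 reporter against membrane leakage, because pyroptotic cells turn positive too.

But that error needs a conclusion drawn from appearance, and mine comes from bands. A swollen cell still yields its cleaved caspases, and pooling recovers whatever leaks out. Swelling may well happen without touching my answer.

I'll keep nigericin. Priming at nine, stimulating at noon and harvesting at two fits comfortably, so I'll book one day for each independent preparation.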